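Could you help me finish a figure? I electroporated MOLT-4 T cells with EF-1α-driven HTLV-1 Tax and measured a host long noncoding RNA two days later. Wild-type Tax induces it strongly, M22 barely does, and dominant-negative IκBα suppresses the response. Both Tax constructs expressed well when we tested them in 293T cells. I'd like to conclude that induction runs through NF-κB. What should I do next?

Measure Tax protein in the MOLT-4 samples themselves. Both manipulations can destabilize it in T cells, which 293T cells can conceal. Not every group finds this, so let an unsaturated western decide.

If Tax is lower, dilute wild-type plasmid with empty vector until the protein levels span those samples, then plot RNA induction against protein. Divide each test sample's fold change minus one by the protein-matched wild-type fold change minus one. Ratios far below one implicate NF-κB, while ratios around one leave Tax loss sufficient. If matched wild type barely induces, the question stays open.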